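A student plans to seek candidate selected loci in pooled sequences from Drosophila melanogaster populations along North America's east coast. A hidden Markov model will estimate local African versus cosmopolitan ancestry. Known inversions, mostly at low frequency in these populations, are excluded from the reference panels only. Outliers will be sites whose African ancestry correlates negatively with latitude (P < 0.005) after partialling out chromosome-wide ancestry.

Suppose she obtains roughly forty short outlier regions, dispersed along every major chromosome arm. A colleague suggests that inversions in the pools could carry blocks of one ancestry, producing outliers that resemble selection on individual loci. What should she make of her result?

I start with what the scan responds to: any local ancestry cline beyond the chromosome-wide trend, whatever its cause. A clinal inversion could supply one, but I would expect broad blocks or clusters near breakpoints on the affected arms. Her regions are short and dispersed, including on the X, where inversions are very rare in these populations. Mostly rare inversions can shift pooled ancestry only modestly, and her correction absorbs some of that shift. They look like a poor explanation for this pattern.

What would I see without any selection? If ancestry is correlated over roughly tens of kilobases, there are a few thousand independent segments, so P < 0.005 could pass roughly ten to twenty by chance, perhaps more with drift shared between neighbouring populations. Those would also be short and scattered, so the count alone cannot establish selection, although that is tolerable in a candidate screen.

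I would keep the forty as candidate loci, with inversions unlikely to explain them and an appreciable share expected to be chance hits. She can flag any near known breakpoints and rank the rest by cline strength for follow-up.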